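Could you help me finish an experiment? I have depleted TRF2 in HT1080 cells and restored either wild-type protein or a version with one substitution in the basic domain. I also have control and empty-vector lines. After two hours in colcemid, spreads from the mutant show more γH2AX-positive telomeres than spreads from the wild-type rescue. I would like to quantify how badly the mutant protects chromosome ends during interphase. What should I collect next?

Collect untreated interphase cells first, because your spreads cannot yet date the damage. A 2 h count represents interphase only while mitotic deprotection takes its usual four hours or so, and a single TRF2 substitution can apparently shorten that wait. Your entire excess could have formed in mitosis.

For all four lines, score telomeric γH2AX foci in 45 untreated nuclei, 15 metaphases after 2 h of 100 ng/mL colcemid, and 30 metaphases after 24 h. Run three biological replicates. Confirm that depletion raises the nuclear count and wild-type TRF2 lowers it, or a negative result will mean nothing.

Within each assay and replicate, subtract the wild-type rescue mean from the mutant mean. Do not subtract nuclei from spreads, since they resolve foci differently.

If the nuclei show an excess, report that as your interphase defect, and regard the early metaphase foci as possibly inherited, at least in part. If the nuclei are normal while the 2 h excess persists, report accelerated mitotic deprotection. The rise from 2 h to 24 h then measures only later accumulation.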